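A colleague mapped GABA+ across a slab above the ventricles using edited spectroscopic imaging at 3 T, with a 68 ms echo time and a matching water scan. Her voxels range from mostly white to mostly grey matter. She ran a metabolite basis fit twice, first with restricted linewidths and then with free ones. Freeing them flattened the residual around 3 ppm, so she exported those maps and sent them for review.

The flatter residual does not justify this choice. With no macromolecule term available, a freed GABA line can stretch across both the co-edited macromolecules and an unrelated 3.2 ppm signal, contaminating the maps.

She should overlay both GABA components on the mean spectrum, then rank-correlate each version's water-referenced values, uncorrected for tissue, with voxel grey matter fraction. Grey matter holds more GABA, making this a useful, though indirect, check. If the free component reaches 3.2 ppm and follows anatomy less closely, she should keep the restricted fit with its leftover peaks.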